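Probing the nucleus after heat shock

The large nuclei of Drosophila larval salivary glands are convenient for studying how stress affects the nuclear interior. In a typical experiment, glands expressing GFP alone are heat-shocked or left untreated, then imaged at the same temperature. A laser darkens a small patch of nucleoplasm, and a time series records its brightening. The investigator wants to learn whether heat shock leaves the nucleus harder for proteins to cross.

Before comparing coefficients, test in each group whether one diffusing species explains the recovery under the true bleach timing. A slow minority of a few percent receives an outsized light dose, so a single fitted coefficient can fall by roughly a third while the majority moves as before. Whether plain GFP has this minority remains contested, and you must check your own glands.

Represent each species by ∂cᵢ/∂t = Dᵢ∇²cᵢ − k(x,t)cᵢ, initially uniform inside a reflecting nuclear boundary. Reproduce both the laser pulse and the pause before acquisition, choosing the bleaching rate k to recreate the first darkened profile. Process the summed signal as you did the measurements.

Fit one species to the full time course, then two, using several initial guesses around 50 µm²/s, 1 µm²/s and a 5% slow share. Prefer two only where this abolishes a reproducible pattern in the averaged residuals, often a subtle one just after bleaching.

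Assess heat shock's effects on the fast coefficient and slow share separately, bootstrapping independent experiments. A slow component does not prove binding, since anomalous diffusion and photophysics can resemble it.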